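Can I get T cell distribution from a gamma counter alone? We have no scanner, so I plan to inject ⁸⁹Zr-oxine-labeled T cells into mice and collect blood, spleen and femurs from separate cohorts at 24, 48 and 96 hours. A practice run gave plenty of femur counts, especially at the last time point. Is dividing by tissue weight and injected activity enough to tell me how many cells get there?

Best answer: No. Your counter also detects zirconium shed by dying cells, which inflates blood counts and builds up in femurs. A killed-cell cohort would demonstrate that but leave your samples just as contaminated. Get the loose metal excreted: give intramuscular deferoxamine, 50 mg/kg, half an hour before transfer and three times a day until each harvest. Don't postpone it, because bone holds zirconium tightly. Most false signal should disappear, and living cells seem to stay labeled. Include mice without the drug, and count marrow and bone separately. Deferiprone is the better choice if you ever use ⁶⁸Ga.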